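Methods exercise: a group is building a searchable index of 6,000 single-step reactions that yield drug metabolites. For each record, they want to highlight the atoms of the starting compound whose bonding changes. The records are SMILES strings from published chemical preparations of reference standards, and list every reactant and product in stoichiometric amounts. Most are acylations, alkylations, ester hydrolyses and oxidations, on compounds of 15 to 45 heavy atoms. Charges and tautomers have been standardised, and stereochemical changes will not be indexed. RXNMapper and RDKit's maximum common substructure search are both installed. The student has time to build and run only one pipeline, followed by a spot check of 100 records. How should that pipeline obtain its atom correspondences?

These records are single-step chemical preparations with all reactants and products listed. Although the products are metabolites, the reactions are ordinary synthetic chemistry, close to the patent reactions on which RXNMapper was trained. The concern that it might struggle with enzymatic transformations or missing cofactors therefore has little force here.

Size is unlikely to be a problem either. Compounds of 15 to 45 heavy atoms, with typical reagents, should usually fit within the model's input limit. Standardised charges and tautomers remove a major source of spurious bond changes, and stereochemistry is outside the index.

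Maximum common substructure search is tempting because most of each scaffold survives. However, it compares molecules rather than whole reactions, so the student would have to write rules for pairing components, assigning leftover fragments and breaking ties. Strict bond matching drops oxidised centres from the match, while loose matching admits more wrong correspondences. That is extra work with no clear gain for these classes.

RXNMapper can still make mistakes. Swapping symmetry-equivalent atoms is mostly harmless, since the highlighted site is chemically the same. Oxygen assignment in ester hydrolysis matters more, because it decides whether the acyl or alkyl bond appears to break. Repeated reagent molecules could also be confused, though that should seldom alter the highlights on the starting compound. These look like occasional local errors, and substructure matching would have no better knowledge of mechanism.

I would run RXNMapper on the complete reactions, then use RDKit to compare each mapped atom's neighbours, bond orders and hydrogen count across the reaction and highlight the differences on the starting compound. As one precaution, records that fail to map or map incompletely should be flagged rather than silently indexed. The spot check should spread its 100 records across the four reaction classes and judge the highlighted atoms themselves, with particular attention to ester oxygens. I am confident that this is the better pipeline and expect the large majority of records to be right, although the actual error rate will only be estimated by that check.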